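When you identify microcystins with wild-type aerolysin nanopores in 4 M KCl, too much analyte changes the events themselves. Tens of nanomolar is enough for clear, long blockades. Excess produces two-level blockades that hinder identification and often fail to return to open current, especially at lower voltage. MC-LY and MC-LW do this at just 50 nM, and MC-LR at 2 µM. Borrowing a micromolar loading from another nanopore assay, or adding analyte whenever events are sparse, therefore risks spoiling the recording.

The cause is unsettled. Aromatic interactions with the pore might trap one molecule in two states, or a second molecule might enter before the first leaves.

**Start low.** In symmetric 4 M KCl at pH 7.5, use no more than 25 nM MC-LY or MC-LW. For MC-LR, -RR, -YR, -LA and -LF, 50 nM works, so an aromatic residue alone doesn't mean that a congener needs less. If blockades have two levels, dilute. This restores usable events from overloaded MC-LR, -LY and -LW.

**Match the voltage to the congeners.** MC-LR, -RR and -YR separate best at 100 mV. Use 160 mV if you include the hydrophobic MC-LF, -LY or -LW. At 100 mV their events are too long and too few for reliable histograms, though this evidence is only qualitative. All seven congeners are distinguishable by blockade depth at 160 mV, a working value rather than a known optimum. The cost is that MC-RR splits into two populations at 140–200 mV, so don't mistake its second peak for another congener.

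**Read the raw trace before adding analyte.** To check for overload, record your standard or sample before and after dilution, keeping voltage and salt fixed. If the fraction of stepped or uncleared events falls, use the lower concentration. If events have one level and clear at both, no dilution is needed. Sparse events alone don't show overload, and dilution shouldn't be counted on to raise the event count. If they are clean and clear promptly, try recording longer. For sub-nanomolar MC-LR, use a separately calibrated salt gradient (0.15 M KCl cis, 4 M trans), which gives about tenfold more events.

Filtered lake water brought to 4 M KCl needs no dilution with 25 nM MC-LR plus 20 nM MC-YR. Behaviour isn't established for MC-LR between 50 nM and 2 µM, other congeners or other pores, so check these, and unknown samples, by dilution.

Let the shape of the events decide: dilute when they have two levels, and go from 100 to 160 mV when hydrophobic congeners linger too long to give enough events.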